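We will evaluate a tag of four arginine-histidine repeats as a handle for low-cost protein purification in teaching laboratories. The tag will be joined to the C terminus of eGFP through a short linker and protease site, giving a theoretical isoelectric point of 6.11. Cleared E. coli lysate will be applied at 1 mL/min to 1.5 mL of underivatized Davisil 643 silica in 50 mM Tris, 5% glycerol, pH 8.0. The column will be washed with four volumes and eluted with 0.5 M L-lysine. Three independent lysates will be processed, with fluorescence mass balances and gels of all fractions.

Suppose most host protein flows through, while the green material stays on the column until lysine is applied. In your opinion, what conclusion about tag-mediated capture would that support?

At pH 8.0, bare silica is negatively charged, as is a fusion with an isoelectric point of 6.11. Retention is therefore hard to explain by overall charge, but it fits binding through a local arginine-rich patch. Release by concentrated lysine fits competition for the surface, and it argues against the green material being merely trapped aggregate. The flow-through of most host protein shows that the column is selective.

The design has no untagged eGFP control, so could eGFP itself be responsible? It would have to bind silica strongly enough to survive loading and washing. That is unlikely for a compact, soluble, acidic protein under conditions in which most other proteins pass through. Cleaving at the protease site and reloading would give direct confirmation, with the fluorescence expected in the flow-through.

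Provided the gels and mass balances agree across the three lysates, I would conclude that the fusion is selectively and reversibly captured, very probably through the tag. That supports its use for purifying eGFP cheaply in a teaching laboratory.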